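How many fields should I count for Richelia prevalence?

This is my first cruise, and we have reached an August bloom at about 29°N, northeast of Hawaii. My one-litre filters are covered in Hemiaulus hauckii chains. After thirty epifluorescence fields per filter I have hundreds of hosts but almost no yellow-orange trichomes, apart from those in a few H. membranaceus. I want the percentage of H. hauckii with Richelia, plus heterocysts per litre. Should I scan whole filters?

More fields will not help if the symbionts are invisible on the membrane. In blooms like yours, Richelia inside H. hauckii can be as red as the chloroplasts and masked by optical interference from the filter, even when practically every host has it. The orange ones in H. membranaceus cannot validate your zeros.

Your filters remain good for counting each host species per litre and the orange Richelia in other hosts. To see inside H. hauckii, do the following.

First, tow a net gently at each station and put the live material in seawater on a glass slide. Work aboard, since preserved material may not serve.

Next, count the cells you will score, drawing on many chains. **Press the coverslip until they are slightly crushed, and tease the contents apart.** Leaving them whole will reveal only some symbionts.

Now check that your emission optics let red through, and search by shape. A trichome with a terminal heterocyst counts whether it is red or orange. Write down its colour and the heterocysts per host. A negative requires dispersed contents, and unreadable cells go in their own column.

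Finally, calculate:

Prevalence = positive hosts ÷ hosts scored (multiply by 100 for your percentage).

Heterocysts per litre = hosts per litre from bottles × prevalence as a fraction × mean heterocysts per positive host.

Do not be surprised by prevalence close to one and roughly two heterocysts per host, but measure both locally. Base your error bars on differences among chains and tows, and say that applying tow ratios to bottles assumes uniformity with depth.

This behaviour is known from one region, and its cause is unsettled. Check filters against intact and crushed cells on glass now and in each new water mass. If the symbionts are orange and all three agree, you can count directly on filters.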